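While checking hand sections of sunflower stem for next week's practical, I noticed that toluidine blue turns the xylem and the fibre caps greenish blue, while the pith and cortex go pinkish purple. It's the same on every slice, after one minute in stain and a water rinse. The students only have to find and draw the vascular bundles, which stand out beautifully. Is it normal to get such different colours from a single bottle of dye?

Yes, that's completely normal, and your sections are staining just as they should. Toluidine blue is metachromatic, meaning that its colour depends on what it binds to. The closely spaced negative charges on pectin make the dye molecules stack together, shifting their colour towards pink or purple. In lignified walls they stay further apart and look blue or greenish blue.

If you'd like a key for the handout, this is what students should see in and around each bundle, working inwards:

1. The cortex is pinkish purple because its walls are rich in pectin and unlignified.
2. The fibre cap is greenish blue because its thick walls contain lignin.
3. The phloem and cambium form a band of small, thin-walled cells, usually purple, just inside the cap.
4. The xylem is greenish blue, with large open vessels that distinguish it from the fibres.
5. The pith is pinkish purple, with large, thin-walled cells.

Keep your one minute stain and water rinse for the class. Have the students mount in water and draw while the sections are fresh, since alcohol and drying spoil the colour contrast. A drop of water at the edge of the coverslip will keep a slide going for slower artists. Use stems of about the same age as those you tested, as very young fibre caps may have little lignin and stain purple.

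The likeliest student mistake is labelling the fibre cap as xylem because the colours match, so tell them that the xylem is the part with the big holes, facing the centre of the stem.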